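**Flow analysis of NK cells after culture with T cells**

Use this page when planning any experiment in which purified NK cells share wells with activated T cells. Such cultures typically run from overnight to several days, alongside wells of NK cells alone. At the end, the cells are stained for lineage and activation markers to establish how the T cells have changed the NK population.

Most of us would reach for a CD56+CD3−CD4− gate. Yet activated T cells can hand CD3 to NK cells, which may also become faintly CD4-positive. That gate therefore omits genuine NK cells from mixed wells, probably those with the most contact.

1. Start with an NK preparation of confirmed purity, as the dye also marks contaminants.
2. Ahead of mixing, incubate it in 5 µM CFSE at room temperature for 10–15 minutes, then quench and wash. Identity now no longer depends on surface markers. Avoid FITC antibodies, which share the channel.
3. Distribute this batch across conditions. Run unlabelled NK cells and T cells separately to test dye effects and background.
4. Resuspend with EDTA at harvest, since conjugates can mimic double-positive cells.
5. Define NK cells as viable CFSE-positive singlets and check their CD56. Accept CD3-positive and CD4-dim events so that every condition represents the whole population.
6. Note, donor by donor, how many labelled cells the traditional gate would miss. Supporting evidence is limited to a few donors and bead-activated CD4 T cells, so your losses may differ, especially overnight.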